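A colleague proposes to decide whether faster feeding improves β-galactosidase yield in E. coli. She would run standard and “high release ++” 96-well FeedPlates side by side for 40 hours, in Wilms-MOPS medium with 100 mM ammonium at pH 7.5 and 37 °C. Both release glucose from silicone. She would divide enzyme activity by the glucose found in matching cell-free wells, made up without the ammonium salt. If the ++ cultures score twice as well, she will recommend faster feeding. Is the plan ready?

The glucose figures alone could create that twofold advantage. In cell-free Wilms-MOPS at this pH and temperature, ammonium above about 20 mM roughly halves measurable delivery from standard plates. The ++ silicone is almost untouched by ammonium, pH or osmolality there. Her blanks would therefore inflate only the standard plate's denominator.

She should revise the plan as follows.

1. Fill both plate types with the full recipe, including ammonium, at 1 mL per cell-free well. Add 0.2 g/L sodium azide to stop growth, handling it as a poison.

2. Shake at 37 °C and harvest three separate wells at 4, 10, 20, 30 and 40 hours. Assay glucose and use weight loss to correct for evaporation.

3. Fit m = v × t + m0 for each plate, where m is glucose mass, v is rate, t is time and m0 is the early burst. Use the standard plate's line only below 13 mg, where release saturates. Do not transfer its corrections or its 0.9 mg intercept to the ++ plate, whose burst is larger.

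4. Confirm that the cultures become glucose-limited, with almost no residual glucose and a low oxygen transfer plateau after initial growth. If they fall below pH 6.5, produce ammonium or draw it below 20 mM, calibrate under the final conditions too.

5. Report activity per milligram delivered, because equality with consumption has not been established.

Reading this, her bench partner asks, “What is the ammonium actually doing, and would knowing change the plan?”

Ammonium or its free ammonia causes the drop, but the route is unsettled. Ammonia might turn glucose into products the assay misses, or less glucose might leave the silicone. Either way, ammonium-free blanks overstate the measurable glucose in her medium. She should run both calibrations in the full recipe and base her recommendation on those.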